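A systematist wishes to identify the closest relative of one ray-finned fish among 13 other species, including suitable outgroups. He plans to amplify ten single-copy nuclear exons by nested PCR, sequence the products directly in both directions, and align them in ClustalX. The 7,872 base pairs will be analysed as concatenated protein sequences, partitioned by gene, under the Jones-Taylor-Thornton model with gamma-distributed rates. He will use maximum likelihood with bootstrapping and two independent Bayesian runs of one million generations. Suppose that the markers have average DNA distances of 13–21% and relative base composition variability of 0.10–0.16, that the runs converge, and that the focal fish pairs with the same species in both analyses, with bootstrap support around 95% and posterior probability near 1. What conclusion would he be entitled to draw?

If this pairing were wrong despite convergence and strong support, the cause would probably be a systematic error, which resampling cannot reveal. One candidate is shared base composition drawing unrelated fishes together. However, most compositional variation in conserved exons lies at third codon positions and disappears on translation. To mislead him, the remainder would have to drive enough parallel amino acid replacements to outweigh the ancestral signal across roughly 2,600 residues. With moderate divergence and modest compositional variability, that is unlikely.

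Another candidate is a discordant gene history, through hidden paralogy after the teleost genome duplication or incomplete lineage sorting. Clean sequence reads would not exclude either. Still, these are ten markers chosen as single-copy, and nothing given suggests that one dominates or that the relevant branch is very short. Dropping each gene in turn would check the first possibility cheaply.

He is entitled to conclude that the paired species is the focal fish's closest relative among those sampled, with strong support from these nuclear genes. The 95% bootstrap is the more conservative measure, and the two analyses share data and a model, so their agreement is not independent confirmation. An unsampled species could still be closer.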